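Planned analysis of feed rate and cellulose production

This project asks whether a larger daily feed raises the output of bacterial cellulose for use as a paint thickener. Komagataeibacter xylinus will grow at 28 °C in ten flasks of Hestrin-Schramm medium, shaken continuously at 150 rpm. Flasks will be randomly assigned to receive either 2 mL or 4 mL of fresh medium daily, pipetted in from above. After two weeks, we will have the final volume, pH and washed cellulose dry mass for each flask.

In static culture, daily top-feeding can sink a floating pellicle and leave a series of loose sheets, which is why thick slabs are anchored in 1 mm mesh at the original surface. These flasks are shaken throughout, so the cellulose grows as suspended clumps and there is no surface pellicle to sink. Feeding will proceed as planned, without support.

We will compare mean dry mass per flask between feed rates, reporting the difference and a 95% Welch confidence interval. Dry mass per litre of total medium supplied will be the secondary outcome.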